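A hasty reader might conclude that rat visceral fat ignores angiotensin II when tissue collected at lights-on fails to respond. Yet in fat taken from fed animals six hours later, the hormone lowers the message for a fat-processing enzyme. A relay protein is probably scarce at the earlier hour.

Similarly, mice of one strain learn fear more readily after watching others being conditioned, but show weaker learning if housed alone from the day before watching. The reason is unknown. In each example, the subject's earlier circumstances affect a test that is itself unchanged.

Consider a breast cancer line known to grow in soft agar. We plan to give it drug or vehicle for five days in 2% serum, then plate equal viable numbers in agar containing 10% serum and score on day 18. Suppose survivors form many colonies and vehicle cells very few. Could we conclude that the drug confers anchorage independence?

The control passes through unusual conditions before being measured, and living material can retain their influence. The low-serum days stand where collection time and housing stood above. If they depress the control, we could credit the drug with creating an ability that the line already has.

There is a specific reason to suspect this. The colorectal line LS174T forms few or no colonies after five days in 3% serum, even when the agar contains 10%. The mechanism is unknown, and the breast line needs its own check.

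Run vehicle and drug in both 2% and 10% serum from seeding onward, and plate all four identically. Calculate colonies per viable cell, then subtract vehicle from treated within each serum level. If vehicle cells grow well only after full serum, the baseline was suppressed. An advantage confined to 2% may represent preservation or restoration, whereas an advantage at both levels supports a broader gain.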